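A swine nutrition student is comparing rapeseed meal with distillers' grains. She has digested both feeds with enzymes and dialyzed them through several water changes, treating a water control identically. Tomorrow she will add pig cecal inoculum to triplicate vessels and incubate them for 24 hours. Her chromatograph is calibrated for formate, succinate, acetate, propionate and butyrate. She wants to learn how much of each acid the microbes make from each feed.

Question 1. Suppose a feed vessel finishes with 6 mM succinate while the control stays at 1 mM throughout. Has the feed yielded 5 mM?

Answer. She cannot tell without knowing where that vessel began. Acids contained in a feed or released by digestion may persist through dialysis, and the water control receives none of them. If this imaginary vessel began at 1 mM, it gained 5 mM. If it began at 8 mM, it lost 2 mM. The same final reading fits opposite conclusions.

Question 2. What should she collect and calculate?

Answer. She should follow these steps.

1. Withdraw a sample from every vessel, controls included, immediately after inoculation. Centrifuge promptly and freeze the supernatant. Neither feed can supply the other's baseline.
2. Sample again at about 5, 10 and 16 hours and at the end, because succinate and formate can rise and then fall.
3. Compare each feed's starting concentrations with the control's, one acid at a time.
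4. Calculate ΔC = C(t) − C(0) for each vessel.
5. Calculate the feed's effect as mean ΔC(feed) − mean ΔC(control).
6. Report that effect with the starting concentrations and replicate uncertainty. Call it a net change, since it reflects production minus consumption.

Question 3. How can she check whether the feeds brought acid with them, and whether it matters?

Answer. She should assay each uninoculated digest, multiply its concentration by its volume fraction in the culture, and add the contributions of medium and inoculum. The total should match her measured baseline. Agreement among triplicates is no test, because all three can receive the same acid load. Evidence for this carryover is limited and offers no general correction factor, so her own measurements must decide. Subtracting final values alone is acceptable only if the starting differences prove negligible beside the effect she cares about.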